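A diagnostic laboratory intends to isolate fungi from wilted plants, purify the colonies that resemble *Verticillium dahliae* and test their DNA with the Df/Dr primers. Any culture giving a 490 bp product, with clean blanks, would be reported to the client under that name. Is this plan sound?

Consider what passes each stage. Selection by appearance can admit *Gibellulopsis nigrescens*. That fungus can also give the 490 bp band, an unexplained problem known from one laboratory. Blanks contain no fungus, so they cannot test specificity. Passing every stage therefore leaves two possible genera.

It follows that the screen needs a known *G. nigrescens* control, and the name needs evidence that separates the genera. Sequence the ITS1/ITS4 product, align it with trusted references, trim to equal length and root a tree on *G. nigrescens* NR_149327. Keep the screen, but report from the tree.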